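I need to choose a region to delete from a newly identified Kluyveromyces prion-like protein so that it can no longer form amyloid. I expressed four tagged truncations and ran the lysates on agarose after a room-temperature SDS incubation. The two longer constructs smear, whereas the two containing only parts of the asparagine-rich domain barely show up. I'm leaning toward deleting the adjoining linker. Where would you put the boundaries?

Smears arise only from polymers able to enter agarose, and trimming a protein can change entry without abolishing amyloid. Your short constructs might therefore contain the very region you want to remove.

Before choosing boundaries, rerun every truncation as two aliquots in SDS, one unheated and one boiled for seven minutes. Treat a polymer smear in either as amyloid evidence, including one that outlasts boiling or first appears afterward. Collapse is unnecessary. Precedent for this is slim, so corroborate with thioflavin T staining, then target the smallest region that scores positive.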